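When you select Salmonella genomes by serovar or score a new typing tool, you might expect NCBI Pathogen Detection's stored SeqSero2 calls to match your own SeqSero2 run. Among genomes stored as Muenchen, local typing of assemblies disagrees for roughly one in twenty, mostly calling them Valdosta. This can account for most of a second tool's apparent errors. Whether other serovars or databases are affected isn't established.

Muenchen and Valdosta differ in the flagellar antigen encoded by fliC. NCBI may use a different version, settings or input type, but the cause of the mismatch isn't established.

Before scoring another tool, rerun SeqSero2 yourself. For Muenchen, this removes roughly three-quarters of the conflicts with the genome-similarity tool bettercallsal. The gain is in agreement, and better accuracy against antisera isn't established.

Do not break ties on SISTR's core genome MLST (cgMLST) serovar label alone. It says Muenchen for genomes that both local SeqSero2 and bettercallsal call Valdosta, even though SISTR's overall call supports Valdosta.

First set aside likely mixed samples, flagged by multiple bettercallsal calls and SISTR quality warnings. SeqSero2 can combine antigens from two serovars and name a third.

Then build a tree of the genes for the disputed antigen, and cluster the cgMLST allele profiles and the pangenome. Include references for both candidate serovars. The approach is working when the analyses agree and the disputed genomes group with one candidate's references. The Valdosta group, for example, separates from Muenchen in the fliC, cgMLST and pangenome trees, and joins Valdosta references in the pangenome tree. The analyses can also disagree. Genomes that only bettercallsal calls Umbadah join Umbadah references in the pangenome tree, but do not separate from Muenchen in the tree of the O-antigen rfb cluster.

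Before trusting or changing stored labels, run SeqSero2 on both reads and assemblies for the genomes you plan to use. Where both runs match the stored call, keep it. If reads and assemblies disagree, the call depends on the input or analysis mode, so inspect the antigen genes before relabelling. If both give the same alternative name in an unmixed sample, build the trees.

The first rule to try then, though its reliability isn't established, is to relabel or exclude a group when local calls, the antigen tree and genome clustering all agree. When only genome similarity supports a new name, mark the group unresolved.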